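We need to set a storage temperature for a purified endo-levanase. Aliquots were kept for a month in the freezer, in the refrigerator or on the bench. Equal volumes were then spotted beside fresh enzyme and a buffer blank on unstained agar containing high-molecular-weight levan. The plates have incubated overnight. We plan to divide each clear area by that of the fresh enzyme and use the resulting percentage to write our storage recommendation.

That ratio assumes that less enzyme simply means proportionally less clearing. Consider what happens under a spot. Early cuts turn very long levan into intermediate fragments, and this partial digestion can raise turbidity. Further cutting probably produces the clearing. Concentrated enzyme can thus leave a clear centre with a cloudy border, where less enzyme has arrived.

It follows that a weakened aliquot might leave only cloudiness. Your ratio would report zero for enzyme that still works, distorting the storage recommendation.

Record turbid and clear zones separately, and regard either as possible surviving activity. Melt plugs from the zones, distant agar and the buffer spot at 100°C, then separate 0.5 µL of each by silica thin-layer chromatography with levan and sugar standards. An oligosaccharide ladder confined to the zones supports continued endo-cleavage. This check matters because the pattern rests on a single enzyme and levan, and the dose needed for clearing is unknown.

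Base the recommendation on initial reducing-sugar release in liquid, using equal enzyme amounts:

Retained activity (%) = 100 × stored enzyme rate ÷ fresh enzyme rate.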